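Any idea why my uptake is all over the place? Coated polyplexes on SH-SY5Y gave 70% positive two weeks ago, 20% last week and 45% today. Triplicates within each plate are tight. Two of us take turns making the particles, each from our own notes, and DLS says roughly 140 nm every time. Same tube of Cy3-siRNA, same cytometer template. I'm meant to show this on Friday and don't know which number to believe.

The likeliest cause is that you two are making the particles differently. Tight triplicates only show consistency within a day, and 140 nm says little about coating or siRNA loading. Check who made each batch, then consider these in order:

- Your notes may differ in mixing order, N/P calculation, buffer, coating amount or waiting times. Compare them line by line and agree on one protocol.
- The cells may have varied, as SH-SY5Y are sensitive to passage and density. Fix the seeding density, time since plating, serum and exposure time.
- The coating stock or Cy3-siRNA may be suffering from repeated thawing, though the rebound to 45% argues against simple decay. Aliquot both.

Today, overlay the three runs with their untreated controls and compare median fluorescence. When a population sits near the gate, a modest shift can swing percent positive enormously, even with the same template.

Before Friday, each make a batch from your own notes while the other watches, and test both on one plate with uncoated and untreated controls. A gap implicates preparation, while agreement points towards cells or day effects.

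Don't pick one number. Show all three as separate points, with a mean of 45% and SD of 25 percentage points (n = 3), and say that uptake occurs every time but its extent isn't yet reproducible.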